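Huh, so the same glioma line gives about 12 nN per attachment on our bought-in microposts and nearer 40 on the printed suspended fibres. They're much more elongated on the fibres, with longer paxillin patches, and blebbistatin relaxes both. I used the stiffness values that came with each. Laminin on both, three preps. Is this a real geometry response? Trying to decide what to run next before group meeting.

It could be partly real, but I wouldn't trust the threefold difference until you've checked both stiffness values. Elongation and longer paxillin patches support a geometry response, and blebbistatin shows that both signals depend on myosin, but a calibration error would survive all of that, in all three preps.

I'd check these in order:

1. Fibre stiffness is the main suspect, especially if it was measured dry. Slender IP-PDMS beams can be several times softer in liquid than in air, enough to explain your whole gap, though other resins may differ. Bending stiffness also scales with diameter to the fourth power, so fibres 25% thinner than nominal could inflate your forces about threefold. Cure matters too. Measure five to ten fibres by AFM in warm medium, at midspan and where cells attach, over the deflections cells produce. Printed fibres are often taller than they are wide, so push in the direction cells pull, using fibres near the edge of a substrate mounted at 90°.

2. An attachment may mean different things on each device. A cell can spread its load over dozens of posts or a few fibre contacts. From your existing images, compare summed force magnitudes per cell and force per paxillin area. Similar totals would suggest that the same contraction is being concentrated at fewer sites.

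3. The post value may also be off. Check diameter, height and the assumed modulus, and take a confocal stack to confirm that cells sit on the tips. Cells gripping lower down make you underestimate force.

Before group meeting, ask both suppliers whether their values were measured wet, measured dry or just calculated. Then do the reanalysis, since it needs no new cells, and try to get one AFM session. Failing that, measure the dimensions and present the forces as provisional alongside the morphology. Dimensions can't replace or rescale a wet calibration, because shrinkage may leave fibres taut and several times stiffer than a bending formula predicts. That error would make your true gap larger.

If the gap survives, you still need to separate geometry from stiffness, because cells often pull harder on stiffer supports. The next experiment would be posts of two or three heights that bracket the measured wet fibre stiffness, with the same tip diameter and spacing.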